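A drug that blocks the acidification of cell compartments can sharply reduce a virus's yield when added midway through replication, yet barely alter it when present throughout. Possibly the cells compensate. The general point is that a response measured under sustained exposure may be much smaller than the response to a fresh one.

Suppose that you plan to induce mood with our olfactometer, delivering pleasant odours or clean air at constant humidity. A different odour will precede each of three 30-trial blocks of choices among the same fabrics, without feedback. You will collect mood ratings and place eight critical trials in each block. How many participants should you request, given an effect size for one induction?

Your odour series corresponds to the sustained drug, whereas your effect size describes fresh exposure. You may therefore request too few people. Unlike the virologist, you can capture the fresh response simply by measuring sooner.

With repeated film clips, ratings can stay shifted while choice effects dwindle, for unknown reasons. Even spacing may lose a third to a half of the effect and require roughly two to four times the sample. For odours we only suspect this, so pilot counterbalanced items and compare choice differences across blocks. Unless they persist, schedule all 24 critical trials after the first odour, and use your single-induction effect size to power that block's contrast.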